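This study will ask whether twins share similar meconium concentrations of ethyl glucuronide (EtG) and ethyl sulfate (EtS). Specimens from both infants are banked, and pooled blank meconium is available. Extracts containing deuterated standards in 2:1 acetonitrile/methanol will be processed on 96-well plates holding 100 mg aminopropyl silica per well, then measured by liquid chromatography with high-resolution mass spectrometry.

Each marker will be collected in its own plate. One elution with methanolic ammonia would carry meconium interferences along, and high mass resolution cannot undo ion suppression.

All cleanup solutions will be fresh and dispensed at 1 mL. Wells will receive methanol, 1% aqueous formic acid, the extract and a methanol wash, followed by 3 minutes of vacuum.

EtS will be eluted with 25% ammonium hydroxide diluted 5:95 in acetonitrile, a solvent that leaves EtG and impurities retained. Only then will 1% formic acid in methanol flush the impurities to waste. After another methanol wash and drying, 3% formic acid in methanol will elute EtG. The plates will be evaporated separately under nitrogen at 50 °C to avoid forming ammonium formate, and residues dissolved in 100 µL of 0.1% aqueous formic acid.

Because these conditions come from one cartridge brand, we will first measure every fraction from spiked blank meconium and reduce the acid wash if EtG escapes. Concentrations from matrix-matched calibration will then be used to estimate agreement within pairs.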